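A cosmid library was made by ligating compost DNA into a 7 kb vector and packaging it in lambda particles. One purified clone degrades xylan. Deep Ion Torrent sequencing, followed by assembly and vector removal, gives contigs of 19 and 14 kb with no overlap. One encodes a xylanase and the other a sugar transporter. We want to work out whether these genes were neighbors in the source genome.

Ligation joins whichever compatible ends meet, so it can build a circle running vector, insert A, vector, insert B. Short reads collapse the identical backbones, and vector removal leaves two contigs, just as a gap in one insert would.

Let n be the number of backbones, each followed by an insert. Three consequences follow.

First, length is about 33 + 7n kb, giving 40 or 47 kb. Lambda packages roughly 38 to 52 kb, so the normal insert total excludes neither structure.

Second, each backbone has two ends, so untrimmed reads should show 2n contig ends adjoining vector.

Third, all backbones map to one reference, so median vector depth divided by median insert depth should approximate n, subject to coverage bias.

The last two are geometric predictions rather than validated tests. Establish n with long reads crossing each whole backbone into unique DNA on both sides. Confirm with an enzyme cutting once per backbone and nowhere else, which yields n fragments summing to the circle's length.

Until then, linkage is unknown. If n is two, the genes may belong to different organisms.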